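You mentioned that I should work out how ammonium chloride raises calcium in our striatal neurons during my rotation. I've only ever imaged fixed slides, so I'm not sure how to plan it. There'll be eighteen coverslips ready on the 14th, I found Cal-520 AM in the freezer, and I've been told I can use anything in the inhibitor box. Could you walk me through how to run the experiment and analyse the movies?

First establish whether the calcium comes from outside, from stores or both.

1. Practise on two coverslips. Load 4 µM Cal-520 AM with 0.02% Pluronic in HEPES saline for 45 minutes at 37°C, then wash for 20 minutes.
2. Using dim FITC illumination at one frame per second, record two minutes each of baseline and 20 mM ammonium chloride, five of washout, then 50 mM potassium to identify healthy neurons. Keep neurites in focus.
3. Interleave four coverslips each of control, calcium-free saline (0.5 mM EGTA), thapsigargin (1 µM, empties stores), and MK-801 plus nifedipine (10 µM each, block entry). Preincubate drugs for 20 minutes, match DMSO, and restore calcium before potassium.
4. In Fiji, outline cell bodies, neurites and total cell area separately, since cell bodies may miss NMDA receptor entry in dendrites. Run Multi Measure, subtract background and calculate change over baseline (ΔF/F0). Compare coverslip averages.

Score application and washout separately, because ammonium alkalinises cells and removal acidifies them. Before ruling out entry, follow up with other ammonium concentrations and ask about a calcium uptake assay.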